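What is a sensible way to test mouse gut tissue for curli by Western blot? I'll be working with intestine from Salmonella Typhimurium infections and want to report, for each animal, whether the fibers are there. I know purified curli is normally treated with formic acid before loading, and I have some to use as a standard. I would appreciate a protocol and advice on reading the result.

Use three rounds of 90% formic acid, freezing and lyophilization, and include the wells in your blot. The single treatment you know is enough to get CsgA monomer and dimer from purified curli. Applied to infected mouse colon, it leaves anti-curli signal at the very top of the lane, probably because the fibers haven't come apart enough to enter the gel. Trim that region away and a sample containing curli can look negative next to a perfectly good standard.

Here is the full procedure.

1. Keeping colon and cecum separate, pulverize the tissue under liquid nitrogen.
2. Combine 50 mg of powder with 500 µL of 1× SDS sample buffer and boil for 10 minutes.
3. Centrifuge for 5 minutes at 25,000 × g, then wash the pellet in two changes of water.
4. Working in a fume hood, add 500 µL of 90% formic acid. Hold at −80°C for 1 hour, then freeze-dry for 24 hours on an acid-compatible system.
5. Do step 4 a second time and a third time.
6. Resuspend what remains in 50 µL of 1× sample buffer and centrifuge for 2 minutes at 25,000 × g. Load 20 µL of the supernatant, and do not boil it.
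7. Transfer without removing the stacking gel or wells, and detect with polyclonal anti-curli serum.

You need two controls. Acid-treated purified curli tells you where monomer and dimer migrate. Tissue from uncolonized mice, taken through the same steps, shows what the serum binds in the absence of infection.

Expect subunit bands from colon and cecum with this extraction, but don't expect them in all infected animals. If only the well lights up, the result is inconclusive, as that binding may be nonspecific. If nothing lights up, curli could still be present. Give each animal one of two entries, "CsgA detected" for specific bands or "CsgA not detected" otherwise, and note any well signal beside it.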